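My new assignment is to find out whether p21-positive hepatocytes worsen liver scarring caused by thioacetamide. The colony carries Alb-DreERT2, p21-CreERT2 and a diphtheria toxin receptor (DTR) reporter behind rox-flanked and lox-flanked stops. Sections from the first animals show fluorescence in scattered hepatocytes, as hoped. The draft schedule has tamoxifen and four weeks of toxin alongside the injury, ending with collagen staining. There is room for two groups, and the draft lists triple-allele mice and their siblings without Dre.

I should start by asking which cells sit one stop away from the receptor. With Cre alone, it is the p21-positive cells. With Dre alone, it is nearly every hepatocyte. Stray killing scales roughly as population size × fraction recombined × probability of lethal leak. I have no leak measurements, so the hepatocyte pool is my first suspect.

That changes the draft. Triple-allele mice could accumulate a month of low-level toxin injury that siblings without Dre avoid. A real benefit would shrink, and no effect might read as harm. My control has to be Alb-DreERT2 plus DTR littermates. With more room I would add Cre plus DTR, and both drivers without DTR. As things stand, I must disclose that the p21 allele and Cre activity are unmatched.

Both groups will get identical thioacetamide, tamoxifen and toxin. Without tamoxifen the first stop stays in, and without toxin the leak kills nothing, so either omission would conceal the problem.

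Do the clean-looking sections let me off? They do not, because a cell can make enough receptor to die without visibly glowing. Still, the evidence behind my worry is sparse, and read-through is a hypothesis. I will test it by putting Dre plus DTR mice through the whole schedule without thioacetamide, half on toxin and half on vehicle, and measuring ALT, cell death and collagen.

From there I will pick the shortest course that clears the target cells with little background. I expect any damage to be mild at four weeks, but I will revalidate before going longer. If it approaches the benefit we hope to detect, I will switch ablation systems.

Finally, I will score each zone as well as total collagen. Thioacetamide mainly injures pericentral cells, so extra periportal or midlobular scarring confined to carriers of both Dre and DTR would point toward an artifact.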